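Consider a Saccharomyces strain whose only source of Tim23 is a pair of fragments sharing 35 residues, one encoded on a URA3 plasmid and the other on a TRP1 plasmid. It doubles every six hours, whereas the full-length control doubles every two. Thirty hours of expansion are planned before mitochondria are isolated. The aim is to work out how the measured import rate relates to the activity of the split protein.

Begin with what survival requires, which is Tim23 function. Recombination within the shared sequence could supply that function from one rebuilt gene, so rich medium does not enforce retention of both plasmids.

Let R count revertants and S count split cells, with doubling times Tr and Ts. Ignoring new recombination, they grow as 2^(t/Tr) and 2^(t/Ts). Dividing gives

R/S = (R0/S0) × 2^[t(1/Tr − 1/Ts)].

If revertants grow like the control, thirty hours multiplies their ratio by 2^10, roughly a thousand. With revertant fraction f = R/(R + S), measured import is approximately (1 − f) × split activity + f × intact activity. The defect therefore shrinks as f rises.

To keep f small, remove the growth advantage. Omit uracil and tryptophan from every plate and culture, including the last overnight, so that recombinants lacking either marker cannot multiply.

This mechanism is probable but unproven, and recombinants retaining both markers would escape. Immunoblot each preparation for both fragments beside an identically grown control, and discard any containing full-length protein.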